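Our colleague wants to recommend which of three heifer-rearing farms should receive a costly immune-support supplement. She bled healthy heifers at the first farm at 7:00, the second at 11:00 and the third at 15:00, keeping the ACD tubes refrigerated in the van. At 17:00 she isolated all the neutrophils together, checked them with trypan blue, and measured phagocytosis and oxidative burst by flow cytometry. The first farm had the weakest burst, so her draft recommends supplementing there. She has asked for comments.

The farm with the weakest burst is also the one whose blood waited ten hours, against six and two for the others. Bovine neutrophils deteriorate in chilled blood, whether in ACD or EDTA. Expect about a fifth to be dead or dying by six hours and a third or more to be apoptotic by twelve, with burst reduced from around six. Storage alone could explain her ranking. Trypan blue offers little reassurance, because early apoptotic cells still exclude it. Since each farm has its own delay, no statistical adjustment can separate the two. She should resample before recommending anything.

1. Start isolation within three hours of the first bleed. For each farm, subtract packing, travel, handover and a margin from 180 minutes to get the bleeding window. An hour's drive and forty minutes for the rest leaves eighty minutes. Visit farms on separate mornings, send batches by courier or isolate on site.

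2. Match delays across farms, since phagocytosis can change even within three hours. Record every tube's delay, and keep sampling time relative to feeding constant.

3. Identify neutrophils with a granulocyte marker and stain with annexin V and propidium iodide. Exclude only debris by scatter, because tight gates hide dying cells. Divide double-negative neutrophils by all neutrophils to obtain viability.

4. Fix and report medium glucose. Added glucose can raise burst and might conceal a real impairment, so consider running both none and 7.2 mM.

5. Before the full collection, process paired tubes immediately and at the longest planned delay. Count the individual preparations reaching 80% viability, since a good mean can hide failures. Three hours is a working limit drawn from few healthy animals, so this check matters.

6. Plot the new outcomes against delay, and then compare farms.

Only a difference that persists with prompt, matched handling should inform the supplement decision.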